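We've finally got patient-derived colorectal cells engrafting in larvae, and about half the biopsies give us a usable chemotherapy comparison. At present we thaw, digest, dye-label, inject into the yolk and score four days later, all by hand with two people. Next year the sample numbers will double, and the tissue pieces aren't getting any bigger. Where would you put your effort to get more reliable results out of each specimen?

I'd put most effort into delivering more live tumour cells to a better site, starting with a trial of the perivitelline space against the yolk. First, sort your failed biopsies into too few cells, poor engraftment and noisy scoring, since the largest group may change this order.

1. Practise perivitelline injections with a cell line, then compare sites on a few generous specimens. Injection is harder, but cells that stall or die in the yolk may grow there. This varies between labs and tumours, so check before switching. Image these pilots daily, since a day-four score alone can't separate grafts that never took from those that took and were then lost.
2. Measure viability after thawing and digestion. Freeze 1 to 2 mm pieces promptly, digest briefly with DNase and 10 µM Y-27632, and accept small clusters. Labelling during digestion saves washes.
3. Resuspend in a few microlitres and backload small amounts, because tubes and needles waste scarce cells.
4. Discard poor grafts the next morning, then randomise. With limited material, run only control and the intended regimen, aiming for at least 15 to 20 evaluable larvae each.
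5. Fix at the endpoint and score cleaved caspase-3 blind, with a human-specific marker. Dye persists in debris and macrophages, and primary cells often divide too little for size to be informative.

Fixation also lets you batch the imaging, so I'd automate imaging and counting before buying an injection robot. Split an occasional large specimen between both operators to check that you reach the same drug verdict.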